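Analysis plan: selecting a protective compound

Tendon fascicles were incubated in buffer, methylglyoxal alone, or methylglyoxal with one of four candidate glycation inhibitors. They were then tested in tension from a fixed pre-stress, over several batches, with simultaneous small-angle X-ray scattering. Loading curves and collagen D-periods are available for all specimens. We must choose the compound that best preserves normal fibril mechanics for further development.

The treatment arms may enter the tensile test with different periods, because methylglyoxal can reduce the pre-stress value, D₀, by 1–2 nm. This rivals native extension to yield. A ranking based on strain would therefore mix prevention of shortening with changes in the period reached under load.

We will begin by comparing each arm's D₀ with that of buffer controls. Ordinary strain will be used only if all shifts are negligible relative to control extension.

Failing that, candidates will be judged by their closeness to buffer on three separate quantities. These are D₀, absolute D at tissue yield by a 0.2% offset, and stiffness in MPa/nm. Stiffness will be the greatest slope of smoothed fibril stress against D. Assuming negligible matrix load, fibril stress equals tissue stress divided by fibril area fraction.

Differences from buffer will be partitioned as Δextension = ΔD_yield − ΔD₀, with confidence intervals and batch as a factor. Percentage strain will be tabulated but will not decide the selection. Protection at physiological exposure will need separate confirmation.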